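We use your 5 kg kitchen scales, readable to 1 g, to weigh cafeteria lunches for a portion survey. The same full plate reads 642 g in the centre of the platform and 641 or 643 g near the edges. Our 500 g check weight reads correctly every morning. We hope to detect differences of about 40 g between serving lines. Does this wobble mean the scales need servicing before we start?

No, that wobble doesn't call for servicing, and you can start the survey. A change of 1 g between the centre and the edges is a single display step, which is normal for kitchen scales and comes from rounding and slight sensitivity to load position. It is tiny beside the 40 g difference you want to detect, and your check weight shows that the calibration is holding.

A few habits will keep the results dependable:

- Keep each scale on a firm, level surface and put plates roughly in the centre.
- Tare or weigh each empty plate where possible, because matching crockery can differ by tens of grams. If you subtract an average, check that the lines use the same plates.
- Rotate the scales between lines, so that any small scale difference cannot look like a portion difference.
- Keep logging the morning check, and investigate if it or the edge readings are repeatedly out by more than about 3 to 5 g. Try fresh batteries and look for trapped food first.

Your main uncertainty will be the variation between servings. If their standard deviation is around 50 g, about 25 to 30 plates per line gives you roughly 80% power to detect 40 g. Spread those over several days and servers, comparing the same dishes.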